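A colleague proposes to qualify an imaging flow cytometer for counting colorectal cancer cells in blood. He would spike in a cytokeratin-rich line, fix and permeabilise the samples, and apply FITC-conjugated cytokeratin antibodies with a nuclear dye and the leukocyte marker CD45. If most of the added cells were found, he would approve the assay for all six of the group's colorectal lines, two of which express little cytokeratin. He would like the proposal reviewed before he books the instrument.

Compare direct and indirect staining on the lowest-expressing line before approving anything. In blood counted on microwell chips, directly labelled cocktails find most cytokeratin-rich cells yet miss about nine in ten cells of low-cytokeratin lung cancer lines. Indirect staining, using unlabelled primaries and a fluorescent secondary, finds roughly half to three-quarters. Whether that gap carries over to colorectal cells in flow is an open question, but if it does, his proposal would pass an assay that overlooks most cells of two lines.

He should load the lowest and richest lines with a fixable tracker in a free channel, mix known numbers separately with donor leukocytes, and split each mixture between the stains. With an anti-mouse IgG1 secondary, the CD45 antibody must not be mouse IgG1. After gating with unspiked and no-primary controls, he should score the fraction of tracker-positive cells called cytokeratin-positive.

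Many missing tracked cells call for better recovery first, and a failing rich line calls for troubleshooting staining and imaging. If neither stain finds the low line, he should try an additional marker and retest. He should keep the conjugates if both stains perform similarly well, and adopt indirect staining if it does much better.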